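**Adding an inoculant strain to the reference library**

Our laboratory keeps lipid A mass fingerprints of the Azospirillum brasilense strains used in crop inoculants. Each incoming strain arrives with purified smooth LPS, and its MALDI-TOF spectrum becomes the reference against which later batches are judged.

Most people would reuse the previous strain's recipe: 1% each of acetic acid and SDS, boiled for an hour. Close relatives can require roughly quadruple the concentrations and time.

1. Compare treated and untreated LPS by silver-stained SDS-PAGE, because spectra conceal uncleaved material.
2. If the ladder lingers, test both reagents at 2%, then 4%, hourly over four hours. Use the least treatment that removes it, because more degrades lipid A.
3. After escalating, cross-check another preparation in boiling 1 M acetic acid for 1.5 to 4 hours, because a reference should hold across methods.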